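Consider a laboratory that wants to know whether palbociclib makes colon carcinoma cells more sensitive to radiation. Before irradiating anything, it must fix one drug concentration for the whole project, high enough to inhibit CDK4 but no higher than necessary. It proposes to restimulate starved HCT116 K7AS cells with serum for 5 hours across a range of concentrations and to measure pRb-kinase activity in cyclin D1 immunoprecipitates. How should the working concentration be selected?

The concentration should be selected from pRb phosphorylation in the cells, because activity on cyclin D1 beads can persist when the drug is working. Chasing that activity risks building the radiation study on an excessive dose. In this system, 250 nM palbociclib reproducibly lowers CDK4 T172 phosphorylation and activity in p21 pull-downs while sparing both in cyclin D1 pull-downs. The size of the gap has not been measured.

At each concentration, precipitate cyclin D1 and p21 in parallel, assay phosphorylation and activity, and tabulate the two pools separately. The p21 result cannot set the dose alone, since other treatments also lower it. Blot reserved lysate for pRb phospho-T826. A decline near 250 nM rests on casual observation, so establish that serum raises the signal and that drug lowers it relative to vehicle.

If phospho-pRb remains high, reconsider dose and timing. Otherwise, take forward the lowest concentration that clearly suppresses it, even if cyclin D1-associated activity remains, and confirm that suppression at the exposure time used for irradiation.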